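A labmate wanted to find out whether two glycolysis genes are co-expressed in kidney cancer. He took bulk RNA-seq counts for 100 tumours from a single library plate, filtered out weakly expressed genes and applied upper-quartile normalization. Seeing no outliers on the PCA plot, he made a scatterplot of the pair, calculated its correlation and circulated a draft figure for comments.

Scaling and then correlating is standard, but one divisor cannot suit genes that respond disproportionately to sequencing depth. The remaining trends can produce a strong correlation or flatten a true one. His single plate and PCA don't exclude that.

Before finalizing the figure, he should compute Spearman coefficients between all normalized genes and log library size, expecting about one in twenty outside ±0.2 (2/√n). He should also plot both genes against it. If dependence appears, he should regress each separately on log library size and report the residuals' correlation, noting that depth-associated biology is also removed.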